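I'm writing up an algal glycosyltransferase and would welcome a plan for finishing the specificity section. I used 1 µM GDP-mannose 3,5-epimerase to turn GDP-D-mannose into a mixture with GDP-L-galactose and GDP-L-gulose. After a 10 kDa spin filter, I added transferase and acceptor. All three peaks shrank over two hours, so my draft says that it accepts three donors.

Hold that claim, because one donor plus a trace of epimerase could give the same result. Below saturation, a non-substrate can drain with a half-life as short as 0.69/((kcat/Km) × [epimerase]). Assuming 100,000 per molar per second and 1% carryover, that is about 12 minutes.

1. First spike fresh GDP-D-mannose into filtrate without transferase and follow it for two hours. If it epimerises, remove the activity another way, verify that the donors survive and spike again. Unspiked filtrate is at equilibrium and would look stable regardless.

2. Identify the transferred sugars, sampling from the first minutes. Three donors should give three products. Finding only one, with comigration excluded, points to interconversion.

3. Try GDP-D-mannose that has never seen epimerase, then the other donors purified.

4. Return epimerase to a clean reaction. Faster loss of a peak suggests indirect consumption.

5. Match donor loss to product and GDP formation against a no-transferase blank.

Name only donors whose products form without interconversion. For now, your draft can say that at least one is accepted.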